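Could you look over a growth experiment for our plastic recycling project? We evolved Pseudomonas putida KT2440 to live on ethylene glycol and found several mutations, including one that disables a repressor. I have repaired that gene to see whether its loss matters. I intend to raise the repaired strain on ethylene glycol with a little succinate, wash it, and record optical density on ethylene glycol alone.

Take the ethylene glycol out of the starter. Many mutations can break a repressor again, and cells carrying them can multiply on the glycol while the rest depend on succinate. Washing retains those cells, so their growth could make the original mutation seem unnecessary.

Try glycol-free starters side by side, such as succinate or glucose, since neither is guaranteed here. Choose one that grows both strains, preserves the evolved parent's phenotype, and gives the fewest escapes. Then follow about eight independent cultures for at least five days, and sequence the whole repressor gene wherever the repaired strain grows.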